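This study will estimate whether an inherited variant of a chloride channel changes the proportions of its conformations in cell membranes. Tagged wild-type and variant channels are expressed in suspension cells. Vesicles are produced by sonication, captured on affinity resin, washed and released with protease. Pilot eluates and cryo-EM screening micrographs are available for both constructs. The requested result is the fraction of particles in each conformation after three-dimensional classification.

Affinity-purified cell vesicles can give low signal-to-noise even after extensive washing, probably because small residual material adds background throughout the ice. Noisy particles are easily misclassified, so differences in cleanliness could resemble differences in conformation. Both samples will therefore undergo size exclusion, and their void peaks will supply the data. Centrifugal filtration alone is inadequate because it retains all contaminants above its cutoff.

1. For each construct, 20–25 g of cells will be sonicated at 4 °C in 50 mM HEPES pH 7.4 with 300 mM KCl. Lysate will be cleared at 12,000g for 15 minutes, filtered at 0.8 µm and passed through 10 ml of Q-Sepharose.
2. The flowthrough will be bound to affinity resin with 0.5 mM fluorinated fos-choline-8, washed and released. An aliquot will be reserved.
3. The remainder will be concentrated to 0.5 ml on a 100 kDa regenerated-cellulose filter and spun at 10,000g for 2 minutes.
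4. It will be run on Superose 6 Increase 10/300 in elution buffer. The void, expected at 8.5–9 ml, will be pooled, leaving smaller species behind. Poor recovery will prompt inspection of later fractions.
5. The pool will be reduced to about 30 µl and frozen immediately on R1.2/1.3 grids glow-discharged at 15 mA for 30 seconds. Each will receive 2.5 µl at 4 °C and 100% humidity, followed by a 5-second wait, a 2–5-second blot and plunging into ethane. Blot time and continuous carbon will be screened.
6. Because the benefit rests on narrow, qualitative evidence, the reserved aliquot will be compared for contrast, distribution and two-dimensional averages at matched vesicle concentration and ice thickness. A dominant void peak will not count as evidence of prior purity, since scattering inflates it.
7. Conformational fractions will then be estimated using identical processing for both constructs.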